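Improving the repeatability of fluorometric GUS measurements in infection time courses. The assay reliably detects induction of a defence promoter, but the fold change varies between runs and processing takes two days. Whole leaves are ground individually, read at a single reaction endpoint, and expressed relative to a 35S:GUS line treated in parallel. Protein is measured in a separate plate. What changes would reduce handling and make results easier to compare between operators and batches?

Switch to kinetic reads and drop the 35S line as your denominator. It adds its own noise, and with Pseudomonas its output may fall, hold or rise within a day, distorting fold change. This varies between labs, so check your infected 35S values against time-matched mocks before reusing old ratios.

Freeze two or three discs per plant in 96-well racks, bead mill and extract in 200 microlitres. Read 10 microlitres in 100 microlitres of 1 mM MUG at 37 degrees, every few minutes for an hour, at 365/455 nm. Use the linear slope. Fluorescence is weaker without carbonate, so for faint samples use three stopped time points instead.

Include 4-MU standards in matching buffer and an aliquot of frozen pooled extract on every plate. Normalising to disc area removes the protein plate, once you have checked that both methods agree.

Report absolute rates alongside time-matched mocks, because a near-background mock makes fold change swing wildly.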